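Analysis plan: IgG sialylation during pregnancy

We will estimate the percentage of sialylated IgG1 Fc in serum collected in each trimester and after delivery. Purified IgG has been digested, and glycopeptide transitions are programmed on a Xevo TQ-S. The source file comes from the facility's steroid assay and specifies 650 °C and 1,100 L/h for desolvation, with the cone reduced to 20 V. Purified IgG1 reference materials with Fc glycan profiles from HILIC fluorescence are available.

Percentages taken straight from this setup could understate sialylation and overstate smaller glycoforms. Hot, fast desolvation gas can strip sialic acid even at a low cone voltage. The following work will therefore precede sample analysis.

1. We will track F = D/(D + P), where P is a sialylated parent's area and D is the coeluting area of its product lacking one sialic acid. The native smaller glycoform must be chromatographically resolved.

2. The main optimization will be a factorial design in desolvation temperature, gas flow and capillary voltage, with center replicates near 400 °C, 400 L/h and 3 kV. Models of F and P will identify settings with minimal loss and adequate signal.

3. Cone and offset will also be screened, since evidence that they matter little comes from a single backbone and instrument model.

4. Each glycoform will receive a factor k, its HILIC fraction divided by its MRM fraction. Areas A will be reported as kA/Σ(kA).

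5. Reference materials withheld from calibration will be checked for low sialylated values.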